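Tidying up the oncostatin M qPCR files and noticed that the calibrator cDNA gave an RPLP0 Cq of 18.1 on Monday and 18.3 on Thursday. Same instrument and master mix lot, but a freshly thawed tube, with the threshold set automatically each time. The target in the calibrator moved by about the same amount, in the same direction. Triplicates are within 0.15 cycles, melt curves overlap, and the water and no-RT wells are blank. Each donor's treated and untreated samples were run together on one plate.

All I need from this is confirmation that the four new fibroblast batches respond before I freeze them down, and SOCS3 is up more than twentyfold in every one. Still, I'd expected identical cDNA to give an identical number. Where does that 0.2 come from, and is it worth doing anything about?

That 0.2 is normal run-to-run variation and needs no action. Go ahead and freeze the four batches.

The likeliest source is the automatic threshold, which lands in a slightly different place on each run. Small differences between aliquots or in reaction setup can also move both genes together. Even identical cDNA commonly varies by a few tenths of a cycle between days.

Because the target and RPLP0 shifted together, the difference cancels in ΔCq, and each donor's treated and untreated samples shared a plate anyway. Even uncorrected, 0.2 cycles is only about 15%, against an induction of more than twentyfold.

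If you ever need to compare raw Cq values across plates, use a fixed threshold for each assay and keep including the calibrator.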